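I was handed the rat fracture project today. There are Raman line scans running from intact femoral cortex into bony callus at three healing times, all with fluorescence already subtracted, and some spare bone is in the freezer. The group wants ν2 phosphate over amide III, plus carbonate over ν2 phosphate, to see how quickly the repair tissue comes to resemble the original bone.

Above all, I need to fit the organic shoulder near 393 cm⁻¹ separately and keep it out of the phosphate area. Callus is rich in matrix, so straight integration would push its mineral ratio up and its carbonate ratio down. Pinning a baseline to the shoulder would cost me real phosphate.

I'll work on 375–500 cm⁻¹. If background remains, I'll subtract a line anchored near 370–378 and 495–505 cm⁻¹ before cropping, which also avoids the organic band at 520–545 cm⁻¹.

The mean spectrum comes first, with five non-negative Gaussians. The organic centre stays within 388–397 cm⁻¹. The phosphate centres begin at 420, 430, 450 and 460 cm⁻¹, with widths restricted so they can't swallow the shoulder. These settings may need adjusting. Then I'll fit every spectrum, holding centres and widths close to that solution.

Each area is 1.0645 × height × full width at half maximum. I'll add just the four phosphate areas and read no meaning into any one of them.

How will I know it worked? Residuals at 380–410 cm⁻¹ should be featureless, the sum should survive different starting values, and the organic area should follow amide III.

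The spare bone can supply controls. A piece deproteinised in sodium hypochlorite should need only four Gaussians. A piece demineralised in EDTA will show the shoulder's shape, and scaling its spectrum to my amide III will estimate the organic signal still under the phosphate. That seems worthwhile, since the evidence for this approach is thin and it lacks calibration against independent mineral content.

I'll log ν1 phosphate width too, because relative ν2 area grows as crystallinity drops, though I expect little effect between bones.

If the fits won't stabilise, I'll integrate 410–460 cm⁻¹ above the same baseline and state that some matrix signal remains in the result.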